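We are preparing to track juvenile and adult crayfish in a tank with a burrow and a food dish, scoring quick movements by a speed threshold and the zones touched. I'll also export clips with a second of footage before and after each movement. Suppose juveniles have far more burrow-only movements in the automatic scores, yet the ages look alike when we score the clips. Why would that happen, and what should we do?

In rats learning platform avoidance, that much extra track can make a large single-goal difference undetectable and uncover others. The cause is unsettled: thresholds may retain only a trip's fastest portion, or longer windows may link separate movements. For crayfish, score the same tracks with 0, 0.5, 1 and 2 s added per side, comparing zone shares and age differences. This tests whether those windows matter, without explaining why. Call something a trip only after seeing continuous travel between goals. Report any changed conclusion under every window, or state that none changed.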